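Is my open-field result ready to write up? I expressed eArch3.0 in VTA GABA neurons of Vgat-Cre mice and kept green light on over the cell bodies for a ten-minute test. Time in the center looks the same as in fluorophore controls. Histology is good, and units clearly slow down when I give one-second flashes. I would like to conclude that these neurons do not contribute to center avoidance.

**Best answer:** A neuron that slows during a one-second flash will not necessarily stay slow under ten minutes of light. In VTA GABA neurons of awake mice, eArch3.0 can start losing its effect within the first minute despite its reputation for big currents. Your animals may have been barely inhibited for most of the test, so hold that conclusion.

Experience differs among labs and direct comparisons are scarce, so look in your own mice. Record responsive units through ten lit minutes, and express firing as a percentage of firing during unlit exploration. Bin by seconds for minute one, then by minutes. Run one-sample tests against 100% with Bonferroni correction, and compare early with late depth. Values creeping back toward 100% reveal escape.

For a repeat cohort, use eNpHR3.0 with about 10 mW of continuous 532 or 561 nm light, which can maintain suppression here for around half an hour. Put it through the same recording check and keep your light-matched controls. A null becomes informative once you know firing stayed down.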